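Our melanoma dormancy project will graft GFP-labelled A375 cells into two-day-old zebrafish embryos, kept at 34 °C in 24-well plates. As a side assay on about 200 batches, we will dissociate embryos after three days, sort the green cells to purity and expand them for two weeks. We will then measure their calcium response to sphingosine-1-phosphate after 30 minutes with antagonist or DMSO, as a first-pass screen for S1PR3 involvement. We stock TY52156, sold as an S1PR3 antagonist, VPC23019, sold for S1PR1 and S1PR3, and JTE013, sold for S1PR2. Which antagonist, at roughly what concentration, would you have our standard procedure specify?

Both S1PR2 and S1PR3 can mobilize calcium, and S1PR1 can contribute through Gi, so the useful compound is the one that best separates S1PR3 from its relatives. JTE013 principally addresses the wrong receptor. VPC23019 is considerably more potent at S1PR1 than at S1PR3, so any concentration that blocks your target would block both. TY52156 has the appropriate preference, with an affinity for S1PR3 of roughly 0.1 µM.

The dose must compete with added S1P without giving away that preference. For simple competition, 3 µM would shift the agonist curve about thirtyfold, although binding to albumin carrier will lessen the shift. That leaves a useful margin against a submaximal stimulus, whereas saturating S1P could overcome the block. Going to tens of micromolar would invite effects on other targets. Thirty minutes is a reasonable equilibration time, and your DMSO arm accounts for the solvent.

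The cells' history gives little reason to alter this choice. Sorting and two weeks of expansion leave human A375 cells, so the pharmacology of zebrafish receptors is irrelevant, as is drug uptake by embryos. Receptors damaged during dissociation will have been replaced, and acute effects of 34 °C will have passed. Expansion means you are testing graft-derived, proliferating cells, which is acceptable for a first-pass receptor screen. GFP adds background if your calcium indicator is green, but it is shared by both arms and does not favour a different antagonist.

Specify TY52156 at about 3 µM for 30 minutes, kept present during a submaximal S1P challenge, against matched DMSO. I am confident it is the best of your three compounds for this screen, and reasonably sure that concentration will reveal a substantial S1PR3 contribution.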